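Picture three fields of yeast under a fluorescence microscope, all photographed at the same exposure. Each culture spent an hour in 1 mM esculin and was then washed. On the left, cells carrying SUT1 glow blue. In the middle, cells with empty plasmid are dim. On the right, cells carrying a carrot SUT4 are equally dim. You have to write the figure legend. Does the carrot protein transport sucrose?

You cannot tell yet. We tend to expect a weaker binder to give a fainter glow, but it may give nothing visible above background. Remember that the fraction of maximum speed is S/(Km + S). Suppose this SUT4 has a Km of 8 mM. You have offered enough substrate for one ninth of an already modest maximum. Meanwhile, high-affinity SUT1 runs near half speed and falsely reassures you.

So offer more. Shake the cells for an hour at 30 °C in 8 mM esculin, properly dissolved in 25 mM phosphate at pH 5. Wash twice, and measure cell brightness against empty-plasmid cells treated identically. Then repeat with 20 mM sucrose present. Partial dimming, clearly greater than with glucose or sorbitol, tells you the uptake is specific.

That recipe comes from potato SUT4 alone, and labs differ on how well it carries over. Check it yourselves by imaging both strains at 1, 2, 4 and 8 mm concentrations of esculin, measured in millimoles per litre. If every field stays dim, try radiolabelled sucrose before writing "inactive."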